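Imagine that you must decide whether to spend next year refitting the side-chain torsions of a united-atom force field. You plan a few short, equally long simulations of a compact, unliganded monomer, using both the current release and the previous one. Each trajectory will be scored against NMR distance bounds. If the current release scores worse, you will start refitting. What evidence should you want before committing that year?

You want evidence that the weakness follows the force field from protein to protein. For related GROMOS releases in short runs, the protein and the random starting velocities have more influence than the release. With another family, treat that as an expectation to test. So take about five different folds, run matched triplicates, and compare releases within each fold. Include RMSD, hydrogen bonds, surface area and secondary structure, because a loss on one often accompanies a gain elsewhere.

Now examine the score itself. NMR sees an ensemble, and trajectories that explore different conformations look too bad when judged individually. Join their frames and compute R = ⟨r^−3⟩^(−1/3) for each proton separation r. Average max(0, R − bound) over every reported NOE, and compare that with the individual scores.

Then locate the largest violations, which can all belong to one residue. Inspect it, and score doubtful assignments both as deposited and as ambiguous with pseudoatom corrections, under both releases. Verify any assignment that changes your conclusion.

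If the proteins disagree, try more proteins. Hold off refitting unless the deficit recurs across folds and survives rescoring.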